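How can a careful count miss half its targets? Certain mouse immune cells, called Thetis cells, are usually counted only if they show a signal for the protein RORγt. In young animals, one subset makes so little that many members fail the test and must be identified by other markers. Any compulsory criterion hides the true cases that lack it.

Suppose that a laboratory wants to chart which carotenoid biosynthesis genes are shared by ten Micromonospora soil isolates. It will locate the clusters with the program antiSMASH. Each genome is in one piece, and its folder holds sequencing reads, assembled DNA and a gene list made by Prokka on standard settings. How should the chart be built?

Those lists have already passed through a compulsory criterion, so atypical members may be missing. The counterpart of the faint cell is a gene overlapping a predicted RNA, and its omission would masquerade as evolutionary loss. Whether these isolates are affected needs checking.

Standard Prokka discards such protein-coding genes, even for a doubtful transfer RNA on the opposite DNA strand, and antiSMASH trusts the list it receives. Give antiSMASH the unannotated assemblies, and have it find the genes with Prodigal. Before leaving any box in the chart empty, use tblastn to search that genome's DNA with a relative's protein.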